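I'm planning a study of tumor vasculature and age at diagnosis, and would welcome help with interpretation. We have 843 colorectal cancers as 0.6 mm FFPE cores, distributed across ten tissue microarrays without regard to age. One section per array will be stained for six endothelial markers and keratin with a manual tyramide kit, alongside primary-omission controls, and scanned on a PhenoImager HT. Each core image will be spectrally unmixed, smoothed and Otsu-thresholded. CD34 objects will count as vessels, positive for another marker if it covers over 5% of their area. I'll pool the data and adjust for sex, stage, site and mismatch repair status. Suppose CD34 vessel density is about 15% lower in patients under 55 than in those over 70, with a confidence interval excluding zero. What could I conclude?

Tyramide amplification gives bright signals whose intensity can vary between manually stained slides, and Otsu's method then sets a threshold from each image's own histogram. Could variation among your ten sections create the age difference? Younger patients would have to be concentrated on slides where fewer vessels are detected. Your 843 tumors were distributed without regard to age, roughly 84 per array, so both groups share the strong and weak slides. Thresholding each core also absorbs much of any overall brightness shift. What remains mainly adds scatter, which your confidence interval already reflects.

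You can conclude that, in this cohort, tumors from patients under 55 have about 15% lower CD34-positive vessel density in the sampled tissue than those from patients over 70, after accounting for sex, stage, site and mismatch repair status. Report the interval as the range of plausible effect sizes. This is an association between age at diagnosis and microvessel density, and your other five markers can help show which vessel phenotypes account for it.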